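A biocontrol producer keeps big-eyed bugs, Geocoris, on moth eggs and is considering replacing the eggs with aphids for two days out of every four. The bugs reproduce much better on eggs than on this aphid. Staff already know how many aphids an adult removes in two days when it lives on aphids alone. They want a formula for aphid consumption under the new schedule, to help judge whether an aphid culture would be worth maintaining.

Aphid counts arise from attacks, and attacks depend on hunger. Let B be consumption per period on aphids alone, which reflects persistent undernourishment. A bug recently fed eggs may bridge the gap on reserves, eating only a fraction r of that amount, or r × B.

Over N periods, with a fraction f on aphids, consumption is N × f × r × B. Dividing by exclusive consumption, N × B, leaves r × f.

Scaling by time alone silently sets r to 1 and predicts 50%. With r = 0.3, a starting value for two-day alternation, the answer is only 15%.

That value has limited support, from Orius, so measure it for Geocoris. Run alternating and aphid-only dishes for several cycles with equal, surplus aphids, starting half the alternating dishes on each food. Count survivors at each change, correct for predator deaths and for changes in predator-free dishes, and divide alternating consumption per aphid period by B.

Also alternate eggs with no prey. If those bugs perform equally well, the aphids add little nutrition.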